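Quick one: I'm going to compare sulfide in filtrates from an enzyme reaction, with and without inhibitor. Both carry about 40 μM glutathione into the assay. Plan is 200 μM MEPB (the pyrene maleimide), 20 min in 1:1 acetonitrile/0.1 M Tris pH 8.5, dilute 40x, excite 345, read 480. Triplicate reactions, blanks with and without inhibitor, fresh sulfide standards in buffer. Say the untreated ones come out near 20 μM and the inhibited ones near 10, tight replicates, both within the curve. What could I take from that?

You could conclude that the inhibitor roughly halves the sulfide in your filtrates, from about 20 to 10 μM. That corresponds to about 50% less net sulfide production under those reaction conditions.

The glutathione gave me a moment's pause, since it also adds to maleimides and your standards lack it. But the 480 nm signal comes from an excimer, which needs two pyrenes held close together. Sulfide can react twice and bridge two MEPB molecules. Glutathione has one thiol, so it gives an adduct with a single pyrene, emitting mainly around 380 to 400 nm. After the 40-fold dilution, total pyrene is only 5 μM, far too dilute for separate molecules to form appreciable excimer.

Nor will you run short of probe. Glutathione takes at most 40 μM and the higher sulfide level takes another 40 μM, leaving roughly 120 of the original 200 μM. Both sets carry the same glutathione, so any small spectral tail would add equally to each and could not create the 10 μM gap. Your blanks cover fluorescence from the inhibitor itself.

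Go ahead with the fresh standards in buffer, subtract the matching blanks, and report the two means with their spread across the triplicate reactions, along with the inhibitor concentration that gave the 50% reduction.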